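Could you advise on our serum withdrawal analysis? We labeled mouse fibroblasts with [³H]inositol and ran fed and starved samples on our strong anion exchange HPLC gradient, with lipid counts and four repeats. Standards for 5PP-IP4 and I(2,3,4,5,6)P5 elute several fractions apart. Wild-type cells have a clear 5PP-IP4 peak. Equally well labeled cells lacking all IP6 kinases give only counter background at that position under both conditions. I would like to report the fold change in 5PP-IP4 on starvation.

You can use ordinary whole-peak integration. It becomes misleading when another labeled species shares the 5PP-IP4 position, which shows up as a peak that persists in cells with no IP6 kinases. Your knockout reads at background there, both fed and starved. With your cells and gradient, there is therefore no detectable remnant to allow for. The neighboring IP5 isomer also falls outside the fractions you need.

Set the integration window from your 5PP-IP4 standard and apply it consistently. Subtract counter background from each fraction, add up the peak, and divide by that sample's lipid counts. As with any treatment, check that starvation has not itself shifted lipid labeling per cell. Then divide the starved wild-type value by the fed value from the same repeat. Report the four ratios with their average and spread as the change in 5PP-IP4.

Include the knockout traces in the figure, since they support assigning the full peak to an IP6 kinase product. You do not need a further correction.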